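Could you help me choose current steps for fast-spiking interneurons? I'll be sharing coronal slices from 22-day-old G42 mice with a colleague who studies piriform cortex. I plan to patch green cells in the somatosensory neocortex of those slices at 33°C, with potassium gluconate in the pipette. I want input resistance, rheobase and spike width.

You're letting a transgene identify your cells, so I first checked where you will be using it. A label can select a different population once it leaves the tissue in which it was characterized. G42 does this in piriform cortex, where its sparse cells are adapting, have resistances near 450 MΩ and need very small steps.

That problem requires a change of region, and you have none. Your cells are neocortical, and there G42 marks fast-spiking parvalbumin cells, so use the usual values. At roughly 65 MΩ, 50 pA gives about 3 mV, which suits passive measurements. Expect rheobase around 500–600 pA, and use finer increments as you approach it. Spikes last about 0.4 ms, so sample at around 50 kHz, and go ahead with the green cells.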